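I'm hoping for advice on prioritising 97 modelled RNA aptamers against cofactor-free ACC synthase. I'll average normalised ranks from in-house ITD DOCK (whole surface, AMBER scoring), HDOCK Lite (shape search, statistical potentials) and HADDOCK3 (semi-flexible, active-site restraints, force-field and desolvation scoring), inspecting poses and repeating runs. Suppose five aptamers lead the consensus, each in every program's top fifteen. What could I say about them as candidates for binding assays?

You could call them your five best-supported computational candidates and reasonably take them into binding assays first. They rank well under three different docking approaches, so their selection does not depend on one program's preferences. Whether they bind, and how tightly, is what the assays will establish.

The agreement would mean less if the programs were effectively making the same calculation three times. That would require closely similar searches and scoring functions, and yours differ in both. ITD DOCK searches the whole surface and scores with a molecular mechanics force field. HDOCK Lite searches by shape and scores with statistical potentials derived from known structures. HADDOCK3 directs the search to the active site, allows some flexibility and includes desolvation. There is some overlap, since they use the same input models, all reward well-packed interfaces, and two use force-field terms. You should therefore describe them as complementary methods, without treating them as statistically independent confirmations. But they have enough different ways to reject a candidate that the consensus remains useful for choosing what to test.

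The pattern of ranks also helps. The top fifteen is roughly the best 15% of your 97 aptamers, and each of the five reaches it in every program, so none owes its average to one exceptional score that hides a poor one. Your repeat runs will show whether those positions are stable, and pose inspection will show whether the contacts are plausible and whether the unrestrained searches also favour the active site.

A fair description would be: "Five aptamers ranked in the top fifteen of 97 in all three docking methods and were prioritised for experimental testing of binding to cofactor-free ACC synthase." I would take all five forward, as small rank differences among them say little about relative affinity.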